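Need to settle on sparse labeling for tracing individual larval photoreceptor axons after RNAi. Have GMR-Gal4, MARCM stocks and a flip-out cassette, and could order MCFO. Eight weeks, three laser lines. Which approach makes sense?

I'd use GMR-Gal4 with your flip-out, assuming it's a UAS-FRT-stop-FRT membrane reporter. With hs-FLP, it labels a few axons while RNAi acts throughout the eye, and should fit eight weeks.

Pilot 5, 10 and 15 minute shocks at 37°C about two days before dissection, aiming for under five axons per lobe. Image GFP, 24B10 and, ideally, Ro-tau-lacZ to distinguish overshooting R2 to R5 axons from normal R7 and R8. Include unshocked larvae and a control RNAi.

- MARCM is better for testing cell autonomy, although Gal80 perdurance can weaken knockdown. Bolwig's nerve can stay GFP-positive despite Gal80 and also expresses Ro-tau-lacZ, mimicking an overshoot, so count only axons traceable to cell bodies in the disc. An actin flip-out Gal4 cassette also gives clonal knockdown if you omit GMR-Gal4.
- MCFO is worth ordering only if you must separate neighboring axons, since shipping costs time and three tags use all your channels.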